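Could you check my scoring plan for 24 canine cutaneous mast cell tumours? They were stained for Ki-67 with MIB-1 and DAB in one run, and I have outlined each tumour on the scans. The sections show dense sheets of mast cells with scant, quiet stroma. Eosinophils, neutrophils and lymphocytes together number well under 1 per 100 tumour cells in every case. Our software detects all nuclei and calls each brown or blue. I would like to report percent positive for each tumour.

Go ahead with percent positive. Counting every brown nucleus becomes misleading when a tumour contains many granulocytes, because these often take up weak, nonspecific stain and inflate the score. Strongly stained nuclei per mm² would then be the safer measure. Your inflammatory cells are below 1% throughout, so that concern does not apply.

Set one positivity threshold, check a few overlays for correct detection, and calculate 100 × positive nuclei / all nuclei within each outline. Include the paler labelled tumour nuclei, since leaving them out would discard real proliferation.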